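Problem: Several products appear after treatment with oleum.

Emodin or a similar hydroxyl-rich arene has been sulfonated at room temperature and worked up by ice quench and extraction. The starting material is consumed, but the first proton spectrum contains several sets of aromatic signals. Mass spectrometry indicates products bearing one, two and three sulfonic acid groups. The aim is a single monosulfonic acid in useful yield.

Cause: The composition has not finished changing. With excess sulfur trioxide removed, sulfonation runs backward, presumably through acid-catalyzed hydrolysis. Arguments from crowding and activation may suggest that only the most labile group will leave, but they predict the order of loss and cannot say where it ends. For emodin, the disulfonated and trisulfonated products both vanish in about three hours at room temperature, leaving essentially one monosulfonic acid. Immediate separation discards material that would become product, and weaker oleum is unnecessary.

Remedy:

1. Keep the reaction at about 8 mL of oleum per mmol for 24 hours at room temperature. Working in a hood, pour it carefully onto ice, extract with ethyl acetate, dry and evaporate. Avoid base washes and exhaustive drying, because leftover acid and water may drive the conversion.
2. Obtain a spectrum at once, and write down the time since quenching.
3. Stir all of the crude in acetonitrile/hexane at room temperature. This is the step that supplies the selectivity.
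4. Sample at one and three hours. Include both liquid layers and any solid, since a compound that has changed phase can appear to have reacted.
5. Calculate mole fractions as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count. Verify against an internal standard that the amount of product rises. Any returning parent arene means that desulfonation is going too far.
6. When the polysulfonated signals are absent, purify. For emodin, use silica with 10:1 ethyl acetate/ethanol.
7. Confirm identity. The emodin product has three aromatic protons and [M−H]⁻ at m/z 349.00. Locate the substituent by two-dimensional NMR.

Limits: The evidence comes from emodin alone, and the contributions of solvent, acid and water have not been separated. Let repeated spectra set the endpoint for related compounds. Unactivated arenesulfonic acids generally require hot aqueous acid.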